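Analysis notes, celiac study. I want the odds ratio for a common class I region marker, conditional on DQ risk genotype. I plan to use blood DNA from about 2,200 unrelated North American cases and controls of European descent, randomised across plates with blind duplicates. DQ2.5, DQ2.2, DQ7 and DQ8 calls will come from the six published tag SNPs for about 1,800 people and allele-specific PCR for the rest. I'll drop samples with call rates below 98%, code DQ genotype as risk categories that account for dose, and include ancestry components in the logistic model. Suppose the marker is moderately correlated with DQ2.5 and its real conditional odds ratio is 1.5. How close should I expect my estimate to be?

I'm adjusting for a very strong risk factor, so I need to ask what each step does to the DQ calls. Heparin or haem carried through extraction can inhibit amplification, and poor DNA can lose an allele. Those problems mostly appear as failed calls, which my filter removes, while plate randomisation keeps the remainder from tracking disease. They are unlikely to shift the odds ratio appreciably.

The tag SNPs deserve more thought because they report haplotypes indirectly. If they miss DQ2.5, my correlated marker could pick up some of its effect. To manufacture an odds ratio of 1.5 from a moderate correlation, though, I would need substantial misclassification. These tags were chosen for very tight linkage in Europeans, which matches my sample, and errors should be around one to a few percent. I would roughly expect that to move 1.5 by several hundredths, perhaps a tenth, probably upward if the marker's risk allele travels with DQ2.5. Including DQ2.2 and DQ7 also lets me capture the risk heterodimer formed in trans.

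The allele-specific PCR could introduce a different error if it reports only presence, since homozygotes would then look like heterozygotes. It covers under a fifth of the sample, and my coding calls for dose, so I just need to confirm that it resolves copy number. Typing a subset both ways would check the two methods together.

That leaves sampling error as the main limit. With roughly balanced groups and an allele frequency near 0.3, the unadjusted standard error of the log odds ratio is about 0.07. Conditioning on DQ raises it to roughly 0.10, since low-risk controls contribute little. I should expect an estimate close to 1.5, about two times in three between 1.35 and 1.65, with a 95% interval of roughly 1.2 to 1.8. It would measure association beyond DQ, without showing that the marker itself is causal.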